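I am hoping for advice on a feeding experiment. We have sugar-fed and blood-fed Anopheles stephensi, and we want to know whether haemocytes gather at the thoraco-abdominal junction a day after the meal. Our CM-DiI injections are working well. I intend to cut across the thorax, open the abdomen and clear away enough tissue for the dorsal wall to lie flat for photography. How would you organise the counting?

Do all of it before you pick up the scissors. CM-DiI is selective for haemocytes while the mosquito is whole, but your thoracic cut and cleaning would let injured flight muscle stain too, concealing cells at the junction and lowering your totals. Once the dye has incubated, immobilise each female on ice and position her on a slide with her back towards the objective. Spread the wings, avoid flattening the thorax, and score immediately through the dorsal cuticle. Use the same landmarks for both diets. If you still want flat mounts for anatomical photographs, make them afterwards.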